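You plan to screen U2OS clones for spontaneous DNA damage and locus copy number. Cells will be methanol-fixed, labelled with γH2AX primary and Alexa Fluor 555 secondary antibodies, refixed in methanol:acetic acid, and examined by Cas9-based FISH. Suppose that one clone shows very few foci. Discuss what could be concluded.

Model answer: A low reading after aggressive processing tempts us to blame the processing. However, the detected feature may be sturdier than its surroundings. Collagen IV still gives strong mass spectrometry signals after collagenase digestion, probably because its end domains resist cutting.

Here the potentially sturdy feature is antibody bound before the acid. Presuming it stripped could mean overlooking a clone with little damage signalling.

Methanol:acetic acid largely abolishes subsequent histone staining, but previously completed staining can survive uncrosslinked. Counts are preserved better than contrast or colocalization. Since retention varies between laboratories, treat this clone with 1 and 10 μM etoposide for two hours, and compare fully processed and methanol-only coverslips, including untreated ones. If counts agree and rise with dose, accept the low count as real.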